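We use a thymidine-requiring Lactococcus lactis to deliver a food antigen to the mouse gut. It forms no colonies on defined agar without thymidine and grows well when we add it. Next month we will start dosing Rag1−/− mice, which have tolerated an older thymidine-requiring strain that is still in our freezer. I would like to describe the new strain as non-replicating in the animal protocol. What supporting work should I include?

Growth with and without thymidine gives you only the two ends of a dose-response curve, and the gut may lie between them. A strain that uses traces efficiently can multiply there with its mutation intact. The most useful evidence is therefore how little thymidine it needs compared with your older strain.

1. Grow both strains in parallel and wash them twice to remove thymidine.
2. Inoculate defined medium at the same low density. Use duplicate cultures with no thymidine and with twofold steps from submicromolar levels to your usual supplement.
3. Count viable cells on supplemented agar at the start and after several normal generation times. Turbidity can miss a few divisions. Run three independent experiments.
4. Plot net doublings, log2(final count/starting count), against concentration. Record where counts first exceed the zero control and where they plateau. Thymidine-starved cells can die, so check that counts also exceed the starting value before calling it growth.
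5. Compare the thresholds. If the new strain starts growing at trace levels, or far below the older one, assume slow replication in mice. Use the more stringent strain if non-replication is essential.
6. Pilot your actual dose and route in Rag1−/− and wild-type mice for at least four weeks, with humane endpoints. Count bacteria repeatedly through the second week, since early samples can miss expansion. Follow serum cytokines too, because low counts do not exclude harmful inflammation.
7. Plate recovered bacteria with and without thymidine. Growth without it suggests genetic escape, whereas an expanded population that still needs it points to rescue in the host.

There is no validated safe threshold, and a culture curve does not tell you what the gut supplies. Base the protocol's wording on both the comparison and the pilot.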